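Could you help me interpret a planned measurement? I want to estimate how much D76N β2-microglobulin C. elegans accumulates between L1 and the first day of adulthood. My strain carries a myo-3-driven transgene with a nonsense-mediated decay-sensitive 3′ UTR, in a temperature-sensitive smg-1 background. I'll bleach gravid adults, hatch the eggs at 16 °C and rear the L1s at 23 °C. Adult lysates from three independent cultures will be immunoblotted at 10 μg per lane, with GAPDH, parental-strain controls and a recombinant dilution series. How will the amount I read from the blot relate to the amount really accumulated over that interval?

I'm using an endpoint to estimate a gain, so I first wonder what was already there at L1. Decay at 16 °C could be incomplete, allowing some early expression. But an L1 has very roughly a hundredth of an adult's protein. Even at the full adult concentration, its β2-microglobulin would contribute only about one percent of the final amount, so I can dismiss that.

Quantitative blotting also assumes that the target dissolves and transfers like the soluble standard. Here I have an aggregation-prone protein inside a tough cuticle, and gentle lysis followed by spinning could discard some. Still, β2-microglobulin assemblies are generally non-covalent, and sonication with hot, reducing SDS should recover most as monomer. I'd lyse that way before any clearing spin and check the residual pellet once with urea.

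I therefore expect the blot, read within the standards' linear range, to approximate the net amount accumulated since L1, with no meaningful inflation from leaky expression. It gives nanograms per 10 μg of worm protein, which I'd convert using total protein per adult to get the amount per animal.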